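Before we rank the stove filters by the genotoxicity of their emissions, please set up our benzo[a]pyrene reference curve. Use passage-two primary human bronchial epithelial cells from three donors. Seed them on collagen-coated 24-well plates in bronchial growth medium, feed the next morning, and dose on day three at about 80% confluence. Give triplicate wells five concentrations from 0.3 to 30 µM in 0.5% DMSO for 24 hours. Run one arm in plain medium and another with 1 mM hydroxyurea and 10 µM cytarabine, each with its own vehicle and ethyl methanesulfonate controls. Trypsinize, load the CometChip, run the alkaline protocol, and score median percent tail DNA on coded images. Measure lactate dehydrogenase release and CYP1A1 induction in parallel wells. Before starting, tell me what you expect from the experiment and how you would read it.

I expect little from the plain arm. Benzo[a]pyrene must be metabolized to form bulky adducts, and the gaps made during their excision close too quickly to give much tail. Hydroxyurea and cytarabine hold those gaps open, so that arm should rise with dose, perhaps flattening toward 30 µM as activation or solubility becomes limiting. I am fairly confident of the shape, but its height could vary considerably among donors.

Weak activation is a risk, and ethyl methanesulfonate would not reveal it because it damages DNA directly. However, passage-two bronchial cells should retain inducible metabolism, and I am already measuring CYP1A1. That control also cannot prove that bulky-adduct repair is being trapped, but a stronger benzo[a]pyrene response with inhibitors would supply that evidence itself.

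At 80% confluence some cells will still be replicating, and stalled forks could produce tails without adducts. The inhibitor arm's own vehicle accounts for most of this. The match is imperfect if benzo[a]pyrene slows cycling, but both sets of wells are blocked from the start of dosing, and medians limit the influence of an S-phase minority. Dying cells could also inflate the top doses, which lactate dehydrogenase should flag, although it can miss early apoptosis.

The eventual stove samples will differ from this standard by containing oxidants and compounds that compete for activation. Matching a point on my curve will therefore mean equivalent activity in this assay, without telling me their benzo[a]pyrene content.

I will run it as written, subtracting each arm's vehicle and treating the three donors as the replicates. A dose-related rise enhanced by inhibitors, with CYP1A1 induced and little leakage, will count as excision of bulky damage, and its rising portion will be the reference. If a donor is flat in both arms, I will read that as an insensitive test that cannot rank filters.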